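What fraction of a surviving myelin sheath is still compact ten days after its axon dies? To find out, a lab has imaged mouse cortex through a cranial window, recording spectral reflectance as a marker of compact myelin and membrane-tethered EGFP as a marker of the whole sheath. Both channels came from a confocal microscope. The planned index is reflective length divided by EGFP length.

After axon loss, a sheath can comprise bright pieces of total length B and dim bridges of total length D. With reflective length R, its compact fraction is R/(B + D). If confocal misses the bridges, it yields R/B, inflating the index by the factor 1 + D/B.

Therefore, measure the denominator with two-photon excitation at 920 nm, tuned on degenerating sheaths. Trace through dim bridges, excluding only signal-free gaps beyond about 1.5 µm.

Evidence for this bias is only qualitative, so estimate D by imaging the same sheaths both ways in one session.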